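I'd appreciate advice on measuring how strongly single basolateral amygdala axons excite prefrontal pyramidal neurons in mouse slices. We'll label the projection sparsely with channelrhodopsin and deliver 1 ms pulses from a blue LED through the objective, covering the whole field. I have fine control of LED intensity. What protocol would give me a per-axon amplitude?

The standard recipe is to dim the LED until many trials fail and call the survivors unitary, but that assumes a barely effective flash gives a full-sized response. At mossy fiber inputs to mouse cerebellar Golgi cells, near-threshold currents are considerably smaller and later than those at higher energy. Labs do not all agree on this, and your synapse and illumination differ, so it needs testing on your rig.

1. Increase intensity in fine steps, with 80–100 trials at each, and look for the first range of steady amplitude and consistent latency. Widefield light can recruit additional axons, so further jumps may be extra inputs. Restrict the field if no clear plateau appears.

2. In a few cells, randomly order 80–100 trials each at zero, near-threshold and plateau intensity. Score a shared 10–15 ms window.

3. Count the small, late events. A rate above that at zero intensity shows that light evokes them. A similar rate means you should treat them as background, trim the window and average the successes again.

Adopt minimal stimulation if the successes match in size at both intensities. Otherwise, report the first plateau.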